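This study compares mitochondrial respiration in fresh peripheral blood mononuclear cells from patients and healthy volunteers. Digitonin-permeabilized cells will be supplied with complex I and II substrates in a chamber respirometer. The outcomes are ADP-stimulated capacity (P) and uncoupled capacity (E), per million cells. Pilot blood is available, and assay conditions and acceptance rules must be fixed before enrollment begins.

In healthy cells of this type, saturating substrates give approximately equal P and E, and true E cannot be less than P. Their agreement will therefore determine our digitonin dose. Maximizing respiration with succinate and ADP would overshoot, because that titration is biphasic and peaks at a dose that suppresses E.

Healthy pilot cells, at no less than 5 million/mL, will receive 2, 3, 4, 5 or 6 µg/million cells in separate complete runs without oligomycin. We will calculate E/P = (maximal FCCP rate − residual)/(ADP rate − residual), where residual is respiration after rotenone and antimycin A.

We will select the dose nearest a ratio of 1 among those preserving high rates. Higher ratios suggest incomplete permeabilization. Lower ratios, once FCCP overshoot is excluded, suggest overdose, as does a decline in both capacities.

Pilot and study samples will share one processing delay, under 24 hours. Runs with E/P or P/E under 0.8 will be flagged and any exclusions reported. Because disease may truly limit phosphorylation, unusual patient samples will be retested at neighboring doses without forcing agreement.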